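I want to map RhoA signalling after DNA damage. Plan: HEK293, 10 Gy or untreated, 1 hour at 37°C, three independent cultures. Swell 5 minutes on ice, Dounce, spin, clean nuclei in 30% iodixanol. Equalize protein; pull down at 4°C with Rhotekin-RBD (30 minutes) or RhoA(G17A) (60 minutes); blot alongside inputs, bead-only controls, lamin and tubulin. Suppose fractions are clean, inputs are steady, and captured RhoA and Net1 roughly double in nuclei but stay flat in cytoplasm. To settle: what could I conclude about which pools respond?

The signals begin as GTP-bound RhoA, captured by Rhotekin, and Net1 able to bind nucleotide-free RhoA, captured by G17A. During the hour after irradiation, either could be activated in the cytoplasm and then imported. Bulk import would raise nuclear inputs, which are steady. Import of a small active subset remains possible, but requires selective transport, whereas Net1 already resides mainly in nuclei and can activate RhoA there. Local activation is the simpler explanation, and either route leaves more active protein in the nucleus.

During swelling, homogenization and washing, soluble nuclear protein can escape into the supernatant or discarded iodixanol, and RhoA can hydrolyse its GTP before capture. These losses reduce the signal. To manufacture a doubling, they would have to differ about twofold between treatments. That is unlikely with cold, matched handling and steady inputs, especially since Net1 capture does not depend on preserving GTP. Clean fractions and bead-only controls address material carried along nonspecifically.

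At the blot, equal protein loading gives a relative change within each fraction. The cytoplasmic RhoA pool is much larger, so a small local response could disappear in its average. If its active pool were, for illustration, ten times larger, the same absolute gain would be only 10%. A comparable doubling, however, should be visible.

The result would support a preferential nuclear response: one hour after 10 Gy, active RhoA and Net1 roughly double in the recovered nuclear pool without increased abundance, while bulk cytoplasmic activity shows no detectable change. Earlier cytoplasmic responses remain untested, and showing that Net1 causes the RhoA increase would require Net1 depletion.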